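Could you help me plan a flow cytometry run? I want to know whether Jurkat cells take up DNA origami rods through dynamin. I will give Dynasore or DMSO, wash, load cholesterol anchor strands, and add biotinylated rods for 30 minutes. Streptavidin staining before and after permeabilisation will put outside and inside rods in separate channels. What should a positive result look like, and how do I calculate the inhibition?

Plan for both histograms to move left. You might expect blocked rods to collect on the membrane, but cells pretreated with an inhibitor can capture fewer rods, even through cholesterol anchors. Rods also keep arriving from the medium, so outside and inside do not add up to a constant. Percent inhibition from the inside channel would therefore mix poor capture with poor entry.

1. Run a Dynasore dilution series with a viability dye. Choose a dose that keeps cells healthy and preserves as much binding as possible.

2. Use one buffer and one order of additions for all tubes. In spare aliquots, measure anchor loading with a fluorescent complementary strand.

3. Fix, saturate outside biotin with the first streptavidin, permeabilise, and add the second. A tube left unpermeabilised should be nearly negative for the second dye.

4. Gate on single cells that were viable at fixation and subtract the medians of stained cells without rods. Calculate S as Dynasore/DMSO for the outside channel and I as Dynasore/DMSO for the inside channel. Never compare the two dyes' raw values.

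5. Look for I well below S, which is your provisional positive result. Similar ratios could reflect lost attachment alone.

6. Give DMSO cells a range of rod concentrations and plot inside against outside signal. Dynasore samples should sit below this curve if entry is impaired. Give this test the most weight, since halving binding need not halve uptake and I/S is only approximate.

7. Before naming dynamin, repeat with click anchors and with unanchored rods, and measure binding at 4 °C, where endocytosis is largely stopped.

The expectation comes from limited work on spheres in endothelial cells, and the reason binding drops is unknown. Your outside channel will show whether, and how far, it drops for rods on Jurkat cells.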